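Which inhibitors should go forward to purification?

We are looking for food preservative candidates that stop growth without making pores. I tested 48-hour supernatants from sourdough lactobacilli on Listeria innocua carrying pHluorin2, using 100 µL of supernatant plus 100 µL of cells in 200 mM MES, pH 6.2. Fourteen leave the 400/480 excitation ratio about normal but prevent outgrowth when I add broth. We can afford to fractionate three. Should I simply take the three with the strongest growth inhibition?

You have not yet shown that any of the fourteen spares membranes. Two-day lactobacillus cultures are commonly near pH 4 and loaded with lactate. Material like that can leave pHluorin2 dim and without either excitation peak, even at your MES concentration. The ratio can then land high or low regardless of membrane condition, so a pore former could be on your shortlist. Acid and lactate also kill together, which could explain the missing outgrowth without any interesting compound.

Rebuild the shortlist as follows.

1. Neutralize the supernatants to pH 6.2 with NaOH. This is the change that matters most. Anywhere from 5.5 to 6.5 will do for a first pass. Include the isolates you rejected for low ratios.
2. Incubate them 1:1 with buffered cells for 30 minutes. Run sterile medium, 10 µg/mL nisin, and neutralized supernatants of a known producer and a non-producer beside them.
3. Collect emission at 520 nm with excitation at 400, 440 and 480 nm.
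4. Require (F400 − 2 × F440 + F480)/3200 to exceed zero in every well, especially the normal-looking ones you care about. This shows that the spectrum still dips between its peaks. Permeabilization at pH 6.2 preserves both peaks, so real pore formers pass too.
5. Leave failures unclassified, measure their pH and rerun them. Compare full excitation scans with the controls for faint or marginal wells.
6. For passing wells, take R = F400/F480 and percent intact = 100 × (R − Rnisin)/(Rmedium − Rnisin). Values of 50% or less indicate membrane damage.
7. Add an equal volume of rich broth and compare the gain in absorbance at 600 nm over four hours with untreated and antibiotic controls.
8. Choose isolates that combine a valid spectrum, high percent intact and poor growth. Confirm them with new supernatants set precisely to pH 6.2.

The evidence for peak loss is narrow and its mechanism is unknown, so scan your own controls with and without neutralization. Even a valid intact result covers only this sensor, dose and set of culture conditions.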